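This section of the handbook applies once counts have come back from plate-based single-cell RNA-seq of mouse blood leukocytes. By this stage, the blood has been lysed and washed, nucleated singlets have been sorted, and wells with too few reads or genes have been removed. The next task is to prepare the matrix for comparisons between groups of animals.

1. Compute each well's mean log(normalised counts per million + 1) for Hba-a1, Hba-a2, Hbb-bs and Hbb-bt, because red cells can escape lysis and be sorted alongside leukocytes.
2. Draw a histogram and define tiers at its troughs, since positions vary between runs. Without troughs, use the score itself.
3. Count the positive wells. Around 40% is plausible, although that estimate has little replication.
4. Preserve recognisable leukocytes with sufficient non-globin reads, because outlier removal would waste many good cells.
5. Enter tier as a covariate, since abundant globin distorts expression and gene detection.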